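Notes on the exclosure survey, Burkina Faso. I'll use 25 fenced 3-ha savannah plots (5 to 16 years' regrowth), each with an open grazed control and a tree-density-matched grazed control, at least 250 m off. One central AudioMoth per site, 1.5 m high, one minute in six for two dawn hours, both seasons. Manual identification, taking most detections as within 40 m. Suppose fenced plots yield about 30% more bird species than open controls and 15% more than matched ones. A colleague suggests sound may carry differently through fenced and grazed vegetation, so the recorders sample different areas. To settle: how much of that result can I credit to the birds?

If your result proved wrong despite sound controls, the hidden step would be the assumed 40 m radius. Matching tree density doesn't match grass and shrubs, and a single recorder can't reliably tell you how far away a bird is.

To manufacture your result, though, the fenced recorders would have to hear farther. Using a rough species-area exponent of 0.25, they would need about 1.7 times the radius to gain 30% more species, and 1.3 times to gain 15%. Fencing should instead thicken the vegetation, which absorbs and scatters sound. Over 40 m, I'd roughly expect a few decibels of extra loss at most, mainly for high-pitched calls in tall wet-season grass. That would hide some species inside the fences. Higher song perches could help sound carry relative to open ground, but your tree-matched controls largely cover that.

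Masking could work in the troublesome direction if livestock or wind made grazed sites noisier. However, dawn is usually calm, and passing herds should spoil only occasional minutes. It would take persistent extra noise across many controls, which you would hear during manual identification.

Loud birds will also be audible from outside the plots. A compact 3-ha plot puts the fence roughly 85 to 100 m from your recorder, so most detections should still come from inside. Distant callers would tend to make neighbouring lists more alike, weakening the contrast.

You can reasonably credit essentially all of the difference to the birds, with sound transmission more likely to make it slightly conservative than to inflate it. Report about 30% more species detected at dawn than in open grazed sites, and 15% more than in grazed sites of similar tree density. The latter supports a benefit of exclosure beyond tree numbers alone.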